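**Handout: Moving a calibration**

A microbiologist would naturally assume that a dose which bacteria survive in broth is reasonable for agar. Yet a concentration of the oxidant diamide that merely delays liquid Bacillus cultures can leave plates empty. Crowded cells probably consume it together, while isolated cells face a continually renewed supply.

A working rule contains the circumstances in which it was established, and predicts them even after they have changed.

**Exercise**

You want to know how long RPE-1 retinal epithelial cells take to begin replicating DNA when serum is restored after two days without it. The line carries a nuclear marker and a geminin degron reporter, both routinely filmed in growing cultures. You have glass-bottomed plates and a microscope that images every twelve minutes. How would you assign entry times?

**Solution**

The obvious marker is the reporter's rise, but its agreement with replication comes from continuously dividing cells. Those cultures correspond to the broth, and the refed ones to the agar. The mechanisms differ, but either transfer assumes that a change of conditions leaves the numbers intact.

In MCF10A breast cells, that assumption fails: after mitogen starvation, incorporation of the DNA label EdU becomes detectable about an hour after reporter onset. Suspect early calls in RPE-1 too, but measure its own offset, since the evidence covers only one line.

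Film released and cycling wells, and locate onsets with a single algorithm. While many cells are entering S phase, give EdU for 10–15 minutes, fix at once and match cells to their traces. Group them in 20–30 minute bins since onset, with over 50 cells each. The delay is the time at which median EdU rises and remains above that of reporter-low G1 cells, and it should be near zero in the cycling wells. Calculate entry as onset plus the released cells' delay, minus the time of refeeding.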